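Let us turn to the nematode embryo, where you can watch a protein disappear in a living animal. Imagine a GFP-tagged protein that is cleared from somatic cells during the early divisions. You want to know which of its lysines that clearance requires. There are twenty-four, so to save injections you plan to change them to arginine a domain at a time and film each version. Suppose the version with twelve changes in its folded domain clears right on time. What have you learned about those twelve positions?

You have learned that this particular mutant gets cleared. The twelve positions are still unresolved.

Here is why. In Arabidopsis female spore mother cells, histone H1.1-RFP with a large block of folded-domain substitutions is depleted like wild type. Make just one of those substitutions, the right one, and the protein persists. Anyone who subdivides only stabilizing blocks will walk straight past that lysine. Whether worm proteins do this is an open question, so plan as though yours might.

The cause is unsettled. Many substitutions together may destabilize a protein, reduce its expression too far for persistence to show, or expose it to another removal route. You needn't choose among these, because a single-site test avoids them all.

So, begin by ranking your lysines according to ubiquitination evidence. Existing proteomics will do, even from adult worms. Include the twelve from the negative block, which is the step that most affects whether you find your site.

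Next, change about six of the best to arginine. You keep the charge and lose the ability to accept ubiquitin. If that set persists, make two constructs, one changing only the suspected site and one changing the others. If it clears, try single sites or different small combinations.

Express each alongside wild type in the same system. Use several independent lines, have someone score them blind at the stage when wild type is gone, and sequence any unexpected negative. If your protein binds chromatin, compare a persistent mutant's localization and photobleaching recovery with wild type, to test for tighter binding. Describe what you find as a lysine needed for normal removal, since attachment of ubiquitin takes separate evidence.

For our embryo, then, the next injection is the best-supported single mutant among those twelve. Film it beside the block and wild type, and if it stays bright, pursue that site.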